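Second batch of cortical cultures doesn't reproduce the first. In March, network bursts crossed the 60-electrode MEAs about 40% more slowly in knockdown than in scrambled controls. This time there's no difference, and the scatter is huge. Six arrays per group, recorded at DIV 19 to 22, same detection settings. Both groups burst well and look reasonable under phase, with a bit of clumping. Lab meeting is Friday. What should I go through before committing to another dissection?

I'd first check whether the speed estimates mean the same thing in both batches. With huge scatter and six arrays per group, this batch may simply be inconclusive, so calculate the confidence interval on the difference and see whether it includes 40% slowing.

My leading suspect is the clumping. Clustered networks can burst well while activity jumps between clumps along axon bundles, which makes a single speed unreliable. Plot activation maps for about ten bursts per array from both batches, next to the phase images. Smooth gradients in March and patchy maps now would support this. Bursts starting inside the grid, or arriving almost everywhere at once, can also give wild values from a plane fit. Reanalyse both batches blind with identical criteria, such as at least 20 active electrodes and a reasonable fit, and take one median per array.

Next, confirm that the knockdown worked this time, especially if the virus was a new lot or had been refrozen. Variable knockdown could both erase the effect and add scatter, though it wouldn't explain noisy controls. Run qPCR or a blot on sister wells, or harvest the arrays if you still have them.

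Then look at maturity and recording conditions. Plot speed against DIV, active electrode count and time since feeding, and check that the groups were balanced across days. Compare noise levels too, since identical detection settings can catch different fractions of spikes.

For Friday, show every array from both batches, the effect sizes with intervals, and a few maps. If the maps are clean, knockdown is good and the interval excludes the March effect, March may have been an overestimate or peculiar to that preparation.

Either way, two dissections won't settle it, so plan on at least two more, with both conditions in each. Use fresh PEI and laminin coating to limit clumping, record at one DIV a day after feeding, allow ten minutes' settling, and reserve wells for measuring knockdown. If batches still disagree, they may differ in wave structure finer than the electrode spacing, which can inflate speed even when maps look smooth. Check with fast calcium imaging of both groups, downsampled in steps to your MEA spacing to see whether the difference changes.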